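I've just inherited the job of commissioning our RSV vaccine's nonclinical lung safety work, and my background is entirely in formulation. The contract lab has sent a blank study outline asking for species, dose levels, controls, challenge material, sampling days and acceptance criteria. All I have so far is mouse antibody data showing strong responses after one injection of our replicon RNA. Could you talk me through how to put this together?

Commission a cotton rat study of vaccine-enhanced disease, starting with a small dose-finding pilot, because mouse doses won't transfer reliably and you need some animals that make antibody but still become infected.

Use 10 to 12 per group at full, tenth and hundredth doses, adjusted after the pilot. Controls are buffer, irrelevant replicon in your formulation, formalin-inactivated RSV, prior infection and unchallenged animals.

Vaccinate on day 0 (and 28 if boosting clinically), bleed and challenge intranasally on day 49 with the lab's qualified RSV A2 at 10^5 PFU, and collect lungs on day 54 for titers, blinded histology and cytokines. If every pilot responder is protected, try the subgroup your vaccine doesn't match, at barely seroconverting doses, before raising the inoculum. That can allow breakthrough with vectored vaccines, but needs checking for replicons.

Require consistently infected buffer controls, clear enhancement with formalin-inactivated vaccine, and no comparable alveolitis or Th2 shift with yours. Get regulatory agreement before booking, especially for infants, where expectations are much higher.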